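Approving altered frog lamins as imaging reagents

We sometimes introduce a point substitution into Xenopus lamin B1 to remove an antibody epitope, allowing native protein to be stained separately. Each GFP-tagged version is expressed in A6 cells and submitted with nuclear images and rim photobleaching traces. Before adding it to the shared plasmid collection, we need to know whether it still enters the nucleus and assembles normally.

A farnesylated lamin can sit nearly immobile at the envelope without polymerizing well, so images and recovery traces may give the same false reassurance.

1. Make cysteine-to-serine CaaX versions of the parent and every candidate, and test them alongside the originals. Approval depends chiefly on this, because these versions have no lipid anchor to rely on.
2. Match each candidate to the parent with the same CaaX status, in A6 cells at similar expression, because unanchored lamins have weaker rims anyway.
3. Tally localization in around 200 cells per construct at 24 and 48 hours to allow time for import.
4. Measure recovery in each compartment separately, since rim, nucleoplasmic and cytoplasmic pools move differently. Include free GFP for reference.
5. Compare pelleting of purified protein with the parent and a nonpolymerizing control, because native lamins can assist a faulty one in cells. Pelleting alone does not prove filaments.
6. Approve only candidates that match the parent in both backgrounds. Failure solely without the anchor suggests a hidden defect.

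This precaution rests on limited fly evidence. Steps 1 to 4 check whether it matters for your frog construct.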